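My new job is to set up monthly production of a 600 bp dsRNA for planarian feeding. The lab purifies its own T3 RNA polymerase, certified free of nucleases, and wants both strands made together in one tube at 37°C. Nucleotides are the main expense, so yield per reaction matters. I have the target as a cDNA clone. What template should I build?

Homemade enzyme makes people nervous about degradation, but ours is tested for that.

Making both strands together needs more thought. If I put a promoter at each end of one insert, the enzymes would have to work through oncoming traffic, and anything that moves along a single lane tends to finish less often when it is opposed. With T7 in vitro, that layout yields roughly a third to a seventh as much as outward-facing promoters with separate target copies, probably because the polymerases interfere. T3 is a close relative, so I suspect it would leave much of our nucleotide unused each month. I can't assume the same size of loss, though.

I'll compare the layouts before committing. The candidate will have two T3 promoters back to back, about 225 bp apart, each reading outward through its own copy of the target. Those copies go in as direct repeats, so that one gives sense and the other antisense. I'll run it beside the inward-facing version at 250 fmol per 20 µL for two hours, both as run-off. If my suspicion holds, it should give clearly more full-length duplex after nuclease treatment and purification.

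I'll also try three terminators beyond each copy, linearizing in the backbone and finishing with DNase and RNase T1. With T7, that combination leaves fewer apparent multimers than run-off. I'll adopt it for T3 if a native gel shows fewer slow bands at a comparable yield.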